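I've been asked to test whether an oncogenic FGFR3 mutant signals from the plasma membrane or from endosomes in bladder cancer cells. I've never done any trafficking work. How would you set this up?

I'd block endocytosis acutely and ask whether signalling survives, after first finding out where the receptor sits. Mutant FGFR3 can also signal from the ER or Golgi, so keep that third possibility open.

Use a line carrying your mutation endogenously if possible, such as UM-UC-14 for S249C, because overexpression distorts trafficking.

- Locate the receptor. Co-stain FGFR3 with EEA1 for early endosomes, LAMP1 for lysosomes and GM130 for Golgi, validating the FGFR3 antibody by knockdown. Confirm the surface pool with 0.5 mg/ml sulfo-NHS-SS-biotin for 30 minutes on ice, followed by streptavidin pulldown.
- Block uptake in two ways. Start with 30 µM Dyngo-4a for 30 minutes in serum-free medium, since serum binds it. Confirm with inducible dynamin K44A, because dynamin drugs have off-target effects.
- Check the block. Fluorescent transferrin at 25 µg/ml for ten minutes is the easy control, but test FGFR3 too, as it can use other routes. Biotinylate, warm for 30 to 60 minutes, strip surface biotin with MESNA and blot the protected receptor.
- Measure signalling. After about four hours without serum, compare blocked and control cells for phospho-FRS2, phospho-ERK and their totals, plus mature FGFR3 (the upper band) against a loading control. Include 100 nM erdafitinib for an hour to show what depends on FGFR, and try FGF1 plus heparin if your mutant remains ligand responsive.

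If signalling holds or rises as receptor is retained at the surface, that favours the plasma membrane. If ERK falls while the receptor's amount and phosphorylation hold, endosomes probably contribute. An unchanged signal could also come from the Golgi, so check whether phosphorylated FGFR3 appears in the surface pulldown.

Clathrin siRNA is a reasonable alternative if inducible expression is impractical, though the three days it takes allow cells to adapt. Blocking clathrin alone can divert mutant Kit, another receptor kinase, into lipid raft uptake and faster degradation, so weaker signalling could just mean less receptor. That may not hold in all cells or for FGFR3, but if your mature band falls, compare control, clathrin block, the raft disruptor filipin (1 µg/ml, three hours) and both together, looking for rescue of the band and surface staining.

I'd spend the first week getting the staining and transferrin assay working. Keep everything properly ice cold during surface labelling, since even brief warming restarts uptake.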